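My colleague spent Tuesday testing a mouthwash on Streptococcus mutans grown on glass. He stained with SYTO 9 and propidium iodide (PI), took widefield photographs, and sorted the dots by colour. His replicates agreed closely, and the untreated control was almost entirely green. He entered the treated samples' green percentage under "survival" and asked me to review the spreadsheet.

I suggested relabelling green as "survival at most" and red as "damage at least", provided PI staining outside cells is minor. Damaged cells that seem to have lost their nucleic acids give PI no target, yet keep a SYTO 9 rim that PI does not remove. His microscope would show these as ordinary green dots, however good his replicates and control. He should examine the green population by structured illumination microscopy and move hollow rings into the damaged column. Other labs report mixed findings, so that check must establish whether mouthwash produces them.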